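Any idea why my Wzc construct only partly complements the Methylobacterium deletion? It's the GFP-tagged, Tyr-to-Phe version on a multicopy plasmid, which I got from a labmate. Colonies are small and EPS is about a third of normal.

My best bet is the Tyr-to-Phe change itself, so a third of normal EPS could be the true phenotype of that variant. That needn't mean EPS requires phosphorylation, since Phe may also break a tail contact between subunits, as phosphorylation does. If you need unphosphorylated Wzc, use a Walker A Lys-to-Ala mutant with the tail intact. Ask your labmate for the wild-type version, and sequence the plasmid to see which tyrosines were changed.

Next comes dosage, since excess Wzc can unbalance the export complex and slow growth. A weaker promoter or single-copy insertion would fix that. GFP could also interfere, especially beside the C-terminal tyrosine tail, in which case remove it. Finally, your deletion may be polar on downstream EPS genes, which would need supplying too.

The quickest test is to compare untagged wild type, tagged wild type, your construct and empty vector in the deletion, all in the same backbone. If tagged wild type rescues, the mutation is responsible. If only untagged rescues, the tag is interfering. If neither does, suspect dosage or polarity. Put the plasmids into the parent too, where inhibition by wild-type Wzc would point to dosage.

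Use three fresh transformants each and normalize EPS to biomass, because small colonies can reflect either less slime or slower growth. Compare against the parent carrying empty vector on the same antibiotic. If results remain ambiguous, restore untagged wild type and the variant at the native locus.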